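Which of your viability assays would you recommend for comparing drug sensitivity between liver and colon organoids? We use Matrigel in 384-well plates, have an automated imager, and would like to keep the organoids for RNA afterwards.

I'd use live imaging, combining brightfield organoid area with a dead-cell dye such as propidium iodide. It suits your imager and leaves the organoids available for RNA.

Seed roughly 50 to 100 small organoids per well, allow two days of recovery, and image just before dosing. Use eight to ten concentrations in triplicate, with matched DMSO at 0.1% and 1 to 2 µM staurosporine as a kill control. Take short z-stacks daily for three to five days, adding propidium iodide at about 1 µg/mL before the last scan. Fill the outer wells with PBS to limit evaporation.

Measure dye-negative area relative to each well's starting area, and compare growth-rate-corrected values (GR50), because faster-growing organoids can otherwise look more sensitive. Use several donors per tissue if possible, since one line each cannot separate tissue from donor effects.

If cystic swelling makes area misleading, RealTime-Glo is a good nonlytic alternative, provided you can read luminescence. CellTiter-Glo 3D lyses the cells, so reserve it for a duplicate plate to validate the imaging once.

For RNA, remove the medium, lyse directly in TRIzol, and pool about four to eight wells per condition, checking yield in a pilot. Plan extra wells at a sublethal dose for collection at 6 to 24 hours, since late, high-dose samples mostly tell you about cell death.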